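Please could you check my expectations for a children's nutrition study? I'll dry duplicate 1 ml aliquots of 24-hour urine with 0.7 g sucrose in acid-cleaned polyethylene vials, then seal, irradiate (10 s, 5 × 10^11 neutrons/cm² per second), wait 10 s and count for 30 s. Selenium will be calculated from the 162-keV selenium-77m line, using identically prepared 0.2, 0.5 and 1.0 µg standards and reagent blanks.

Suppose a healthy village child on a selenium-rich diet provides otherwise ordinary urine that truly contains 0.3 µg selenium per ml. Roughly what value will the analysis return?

I first ask what this calibration relies on: selenium must survive drying, and the sample must add little beneath the 162-keV peak. Clean standards satisfy both conditions, but urine contains salt and different selenium compounds.

Those compounds are mainly selenosugars and other involatile metabolites, such as trimethylselenonium, so I expect little loss with gentle drying. Salt matters more, because a few milligrams of sodium and chlorine will activate and raise the background. Roughly, I estimate 10 to 20 kBq from them after this short irradiation, which is manageable with normal dead-time correction. The selenium should emit roughly 5,000 relevant gamma rays during counting, giving several hundred counts close to a germanium detector. That peak should be measurable, with the background mainly costing precision.

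Could indium or hafnium add to it? Their lines are too close to separate reliably. However, the ten-second wait removes about 96% of the indium-116m2. Hafnium-179m1 decays at almost the same rate as selenium-77m, so waiting does not help, but I would need at least several nanograms per millilitre, probably tens, for a noticeable error. Ordinary urine contains far less of either element, since both are scarce in food and poorly absorbed, and nothing here suggests industrial exposure.

I therefore expect about 0.3 µg selenium per ml, comfortably between the 0.2 and 0.5 µg standards after blank subtraction. Counting uncertainty should be roughly 10% per aliquot, depending on the detector.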